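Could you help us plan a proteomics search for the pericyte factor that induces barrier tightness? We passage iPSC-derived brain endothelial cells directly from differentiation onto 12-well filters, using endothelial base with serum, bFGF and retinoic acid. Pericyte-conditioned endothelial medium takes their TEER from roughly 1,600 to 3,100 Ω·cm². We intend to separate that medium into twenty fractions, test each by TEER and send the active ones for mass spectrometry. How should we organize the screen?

TEER in these cells reflects how well they came through replating as well as any signal they receive afterward. Seeding without ROCK inhibitor, as you do, can halve it even in never-frozen cells, and pericyte secretions can restore the loss. Your screen could therefore purify a recovery factor that you would mistake for an inducer.

Settle this before fractionating.

1. Plate one cell pool with and without 10 µM Y-27632.
2. At 24 hours, change both chambers to inhibitor-free endothelial medium, either conditioned or unconditioned, making four groups.
3. Follow duplicate filters daily for seven days in three or more differentiations. Calculate TEER as blank-subtracted resistance times area.

If conditioned medium beats a high, steady, inhibitor-plated control, screen your fractions on cells plated that way. If it helps only the cells denied inhibitor, bringing them near that control, either redefine the project as a search for rescue factors or save the mass spectrometry budget.

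This behavior has not been established across donors, so let your own line decide. Normal junction staining cannot answer the question.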